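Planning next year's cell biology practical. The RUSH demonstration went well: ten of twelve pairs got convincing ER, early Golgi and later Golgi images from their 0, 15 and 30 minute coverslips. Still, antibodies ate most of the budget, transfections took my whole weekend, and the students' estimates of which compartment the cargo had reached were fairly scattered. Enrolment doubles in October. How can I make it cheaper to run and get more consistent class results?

Make or borrow a stable line expressing the hook, fluorescent cargo and a Golgi marker in a second colour. That removes both antibodies and weekend transfections, and gives students a reference for location. Start now, allowing two months, and freeze plenty. Failing that, transfect one large batch, freeze aliquots and test one.

The scatter probably reflects the question, since early and late Golgi are hard to distinguish on teaching microscopes. Have students score 30 cells per coded coverslip as ER, mixed or Golgi against example images, then measure the Golgi fraction of cargo fluorescence in Fiji and pool results.

Use one batch of 40 µM biotin medium, prewarmed to 37°C, and fixed exposures. Keep spare fixed coverslips for pairs whose time course fails.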